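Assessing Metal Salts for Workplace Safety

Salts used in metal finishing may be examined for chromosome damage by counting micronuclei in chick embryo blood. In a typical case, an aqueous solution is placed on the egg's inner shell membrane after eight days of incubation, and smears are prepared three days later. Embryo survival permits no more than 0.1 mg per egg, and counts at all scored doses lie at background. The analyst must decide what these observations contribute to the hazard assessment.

Such data do not yet justify a negative classification. Lethality on day 8 can keep the dose beneath that needed to induce micronuclei. The genotoxin potassium dichromate is often missed for this reason, but becomes detectable on day 9, when embryos withstand about twice as much.

Unchanged counts combined with strong toxicity under 1 mg per egg therefore call for a single day-9 treatment. Its value depends on re-establishing the maximum dose. Because the gain approaches tenfold for some substances, range-finding should extend beyond ten times the earlier limit where solubility permits. At least three doses are then tested with solvent and positive controls, the highest being the largest compatible with 40% viability. Sampling remains on day 11, with 1,000 erythrocytes examined from each of six surviving embryos per group. Dosing on three successive days offers no established improvement in sensitivity and is not a substitute.

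Experience with the later treatment is limited, and day 8 remains the initial choice. A laboratory can check the effect by running dichromate on both schedules.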